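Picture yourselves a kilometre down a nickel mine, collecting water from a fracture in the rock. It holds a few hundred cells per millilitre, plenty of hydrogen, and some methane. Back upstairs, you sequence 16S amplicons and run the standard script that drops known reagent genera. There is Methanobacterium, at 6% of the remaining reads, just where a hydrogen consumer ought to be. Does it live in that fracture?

Sequence your field, extraction, and no-template controls with primers that detect archaea, even if you see no band. Why? Methanogens can appear in extraction blanks, and your script's list came mainly from bacterial surveys. A stray methanogen sails through, and the hydrogen makes it look convincing. So go back to the unfiltered reads and compare exact variants. If yours recurs in the water and is absent from those controls, say "probable resident." If it is comparably represented in them, say "possible contaminant." Without such controls, you must say "origin unresolved."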